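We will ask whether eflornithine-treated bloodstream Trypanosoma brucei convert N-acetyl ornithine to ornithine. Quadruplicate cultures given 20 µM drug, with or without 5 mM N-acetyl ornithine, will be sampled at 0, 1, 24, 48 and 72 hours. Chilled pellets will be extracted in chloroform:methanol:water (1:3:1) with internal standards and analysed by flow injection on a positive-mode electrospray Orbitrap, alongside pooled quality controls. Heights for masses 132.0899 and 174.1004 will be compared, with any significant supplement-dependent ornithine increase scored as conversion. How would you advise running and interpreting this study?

Add chromatographic separation before running this study, because a supplement-dependent ornithine signal by flow injection would not establish conversion.

Protonated N-acetyl ornithine (m/z 175.108) can lose ketene in the source, giving an ion at m/z 133.097 with exactly the formula of protonated ornithine. The Orbitrap cannot distinguish them, and flow injection delivers both together. With 5 mM supplement, uptake and medium carried over in the pellet could supply enough parent for even 1% fragmentation to rival cellular ornithine. This would occur only in supplemented cultures and would be reproducible, so replicates, internal standards and pooled controls would not expose it.

Use HILIC with authentic standards and quantify only the peak at ornithine's retention time. A fragment will coelute with N-acetyl ornithine. Check the supplement for free ornithine, spike it into unsupplemented extract to measure fragmentation, and incubate it in cell-free medium to detect deacetylation by serum. Score conversion only if separated ornithine rises over time beyond these controls, ideally carrying label from ornithine-labelled substrate.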